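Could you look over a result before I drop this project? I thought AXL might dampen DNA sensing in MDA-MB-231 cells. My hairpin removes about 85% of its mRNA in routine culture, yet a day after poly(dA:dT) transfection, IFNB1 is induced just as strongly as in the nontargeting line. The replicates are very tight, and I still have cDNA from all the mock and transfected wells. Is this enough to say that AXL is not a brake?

Not yet. Run AXL primers on that cDNA from all four groups. Your 85% describes resting cells, and transfected DNA can bring a silenced message partly or fully back within a day. Two lines that have converged can give very reproducible negative results. Flat AXL in the nontargeting line would not exclude this.

Subtract the reference Cq to get ΔCq, then work out R = 2^−(ΔCq_hairpin − ΔCq_nontargeting) separately for mock and transfected wells. Mock R should be near 0.15. Test the hairpin-by-DNA interaction on ΔCq for AXL and IFNB1, and graph everything against the nontargeting mock.

If transfected R approaches 1, your question is still open. Repeat with AXL knockout or acute inhibition, and ask whether overexpression lowers IFNB1. Add cGAMP if you want to implicate STING, since your stimulus can also activate RIG-I.

Blot a time course too, because the evidence for this rebound is thin and confined to mRNA. If AXL protein stays depleted, consider saturation, bypass, redundancy or a real absence of effect.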